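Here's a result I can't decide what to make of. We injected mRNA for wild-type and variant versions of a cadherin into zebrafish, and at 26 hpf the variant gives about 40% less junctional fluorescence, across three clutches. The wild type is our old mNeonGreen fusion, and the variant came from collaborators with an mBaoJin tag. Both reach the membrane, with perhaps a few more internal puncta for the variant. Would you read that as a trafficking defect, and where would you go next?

I wouldn't call it a trafficking defect yet, because you've changed the tag as well as the cadherin. As a membrane label in day-old zebrafish, mBaoJin tends to be dimmer than mNeonGreen at 488 nm, despite its high brightness as a purified protein. That could account for your 40%, and three clutches would simply reproduce the bias. The gap may differ in a cadherin fusion, so you need matched tags rather than a correction factor. The puncta are also ambiguous, since tags differ in how visible they remain in acidic compartments.

After the tag, I'd suspect expression differences from the vector, UTRs, codon usage or mRNA preparation. A real effect on delivery or stability remains possible.

Introduce the variant into your own mNeonGreen construct so that everything else matches. Make both mRNAs side by side and inject equal, low doses into siblings, with a red membrane marker for normalisation. Image with identical settings and score blind, using embryos as replicates across three clutches. If your collaborators have wild-type mBaoJin, that provides a quicker matched pair.

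Meanwhile, measure the ratio of junctional to total cellular fluorescence in your existing images, which largely cancels tag brightness. A similar ratio suggests an overall drop in signal, while a lower one hints at redistribution.

If the difference disappears with matched tags, it came from the constructs. If it persists, use an ER marker, Rab5 and Rab7 to distinguish retention from increased internalisation, and a western blot against the shared tag to check protein levels.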